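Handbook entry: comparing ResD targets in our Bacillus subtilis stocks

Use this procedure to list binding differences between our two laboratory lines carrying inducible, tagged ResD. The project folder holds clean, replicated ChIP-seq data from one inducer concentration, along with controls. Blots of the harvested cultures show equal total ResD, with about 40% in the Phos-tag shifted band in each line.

1. Keep the single dose. Low and high induction matter when unequal phosphorylation, sometimes fivefold, could hide targets in either line. Here both phosphorylation and abundance agree.
2. Apply one set of peak thresholds, so that the lists are comparable.
3. Review enrichment per site, grouping promoter and non-promoter peaks separately, because totals conceal near misses.
4. Examine the DNA under unmatched peaks, since sequence changes may explain them.
5. Confirm that common peaks have similar heights, because reports from other laboratories are mixed on how well phosphorylation predicts binding.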